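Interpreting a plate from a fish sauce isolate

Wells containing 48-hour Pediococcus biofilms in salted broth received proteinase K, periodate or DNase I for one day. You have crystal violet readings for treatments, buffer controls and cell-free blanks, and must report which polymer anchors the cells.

**Check:** Subtract each condition's blank, then divide treated absorbance by its complete buffer control. Do not discard ratios above one as failures.

**Reason:** Protease and periodate can intensify staining, possibly by loosening cells that remain anchored. A decrease with DNase alone suggests an extracellular DNA scaffold, which is plausible despite the biofilm's age and the salty spent broth.

**Confirm:** The loosening explanation is unproven, and strains differ. Count attached cells in parallel wells. Stronger staining without more cells points to altered dye binding, while more cells suggests growth or improved retention.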